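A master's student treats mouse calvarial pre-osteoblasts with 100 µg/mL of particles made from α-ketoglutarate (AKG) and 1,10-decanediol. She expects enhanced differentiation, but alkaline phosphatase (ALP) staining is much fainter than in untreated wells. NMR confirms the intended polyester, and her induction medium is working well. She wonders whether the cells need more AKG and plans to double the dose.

Question 1: Is doubling the dose likely to help?

No. The cells engulf the particles, and each AKG released brings one decanediol. Particles built from this diol suppress differentiation and intensify inflammatory responses in stimulated macrophages. She should change the diol.

Question 2: Would a low calculated diol concentration clear her formulation?

It would not. The maximum concentration in mM is the dose in µg/mL divided by the repeat-unit mass, so 100/284 gives about 0.35 mM. Free decanediol slows proliferation from roughly 1 mM, but particles can do harm below that, possibly because uptake concentrates exposure inside cells.

Question 3: What should she make instead?

She should stir equal masses of AKG and the better-tolerated 1,8-octanediol for 36 hours at 120 °C under vacuum, without catalyst, then precipitate and emulsify the product. Such particles favor differentiation and leave macrophage cytokines largely unchanged. Smaller or PEG-containing versions do better still, so slow hydrolysis is the wrong goal. Evidence is limited, and she should verify that ALP and mineralization beat untreated, diol-only and size-matched PLGA wells.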